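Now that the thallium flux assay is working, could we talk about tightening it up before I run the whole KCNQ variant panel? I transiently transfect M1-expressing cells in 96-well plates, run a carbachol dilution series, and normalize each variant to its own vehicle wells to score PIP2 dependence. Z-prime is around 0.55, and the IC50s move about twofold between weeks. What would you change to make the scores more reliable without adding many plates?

I'd put a full wild-type curve on every plate and score each variant as its log IC50 shift from that curve. Vehicle normalization doesn't correct drift in M1 coupling, your likeliest source of weekly variation. Your Z-prime is fine.

Eight concentrations in duplicate, repeated over three independent transfections, should do. Fix passage range, seeding density, DNA amount, temperature and carbachol timing, and use single-use carbachol aliquots. Subtract background from mock-transfected wells, fit initial slopes, and report maximal inhibition too, flagging variants with little signal.

Call the score depletion sensitivity, since an occasional variant may resist carbachol yet need more PIP2. Keep unnormalized vehicle slopes and add a few vehicle wells with PIP5K cotransfected. Low basal flux that rises to match wild type with PIP5K suggests a greater PIP2 requirement, whatever the IC50.

Try the wild-type normalization on any old runs that allow it. If the ratios still wander, check expression, and move to a stable M1 line if you haven't already. Confirm hits by patching, since gating shifts can mimic altered PIP2 dependence.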